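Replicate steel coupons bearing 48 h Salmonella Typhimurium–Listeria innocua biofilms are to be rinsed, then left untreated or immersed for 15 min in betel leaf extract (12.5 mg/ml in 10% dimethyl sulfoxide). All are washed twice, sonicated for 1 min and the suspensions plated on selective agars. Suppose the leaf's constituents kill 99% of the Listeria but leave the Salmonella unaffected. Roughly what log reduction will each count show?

Let's start with the arithmetic. Killing 99% leaves one cell in a hundred, which is a 2 log reduction, while an unaffected population gives zero. Selective agars let us count each species separately, so surviving Salmonella won't mask the Listeria loss.

Now we ask what else differs between the coupons. Only the treated ones sit in 10% dimethyl sulfoxide, so could the solvent kill or detach cells? To add even one log, it would have to remove 90% of them. At this concentration it can slow growth, but bacteria generally tolerate brief exposure well, and 15 minutes is unlikely to strip an established biofilm. Both sets are also rinsed and washed twice, so most loosely attached cells leave either way. We might lose roughly a tenth or two of a log through the extra soak, which a solvent-only coupon would measure.

Could carried-over extract keep killing after treatment? Two washes, followed by dilution into the sonication fluid, should leave too little to matter.

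So we expect about a 2 log reduction for Listeria and about zero for Salmonella, give or take a few tenths.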